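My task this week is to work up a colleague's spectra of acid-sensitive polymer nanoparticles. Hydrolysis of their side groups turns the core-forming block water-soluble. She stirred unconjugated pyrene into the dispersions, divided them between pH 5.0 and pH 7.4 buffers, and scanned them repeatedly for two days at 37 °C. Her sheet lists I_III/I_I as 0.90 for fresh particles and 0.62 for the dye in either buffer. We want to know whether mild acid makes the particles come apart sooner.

Before plotting, I should ask what the dye senses at time zero. With pyrene end-labelled poly(ester amide) particles, the intact signal can be indistinguishable from water. Degradation then produces a small rise, sometimes followed by a retreat, and one has to compare peak times.

Here the dye was simply stirred in, and 0.90 against 0.62 shows that it has found a much less polar home. The water-like starting environment behind that other behaviour is absent. As the cores become soluble, I can expect the ordinary decline toward the buffer value.

I will take the third and first band heights from each background-subtracted scan and plot their ratio against time for both pH values. The midpoint between the references is (0.90 + 0.62)/2 = 0.76, so I will interpolate when each curve reaches it. An earlier crossing at pH 5.0 will mean that acid speeds the loss of the cores. If the neutral sample never crosses, I will report its time as longer than two days. The midpoint is only a comparison marker, so I will not call it 50% hydrolysis.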